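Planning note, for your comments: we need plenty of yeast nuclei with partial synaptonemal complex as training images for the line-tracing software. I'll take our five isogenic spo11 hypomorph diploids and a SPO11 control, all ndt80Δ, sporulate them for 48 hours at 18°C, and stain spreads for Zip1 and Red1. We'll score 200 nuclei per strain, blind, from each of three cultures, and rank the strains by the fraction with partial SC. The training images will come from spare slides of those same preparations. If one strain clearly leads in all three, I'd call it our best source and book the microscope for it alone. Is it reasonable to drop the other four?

The aim is to find slides rich in partial SC, so I only need the ranking to predict what is on the spare slides. My first thought is that 18°C does more than slow meiosis. It can change the severity of spo11 alleles, particularly tagged ones, so the order might differ from that at 30°C. Likewise, ndt80Δ holds cells in prophase and gives weak strains extra time to make breaks and synapse. Both would matter if I were ranking intrinsic Spo11 activity. Here, though, the images come from the very preparations being scored, so those effects are already included in the result.

Could the scoring reward the wrong thing? Zip1 forms polycomplexes when synapsis is poor, and spreading can stretch or break up continuous structures. However, Red1 marks the axes, which helps distinguish real synapsed stretches from aggregates, and the SPO11 control shows what well synapsed nuclei look like with the same handling. Slide variation is also unlikely to produce the same clear winner in three independent cultures scored blind.

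With 600 nuclei per strain, the counting error is at most about two percentage points, or about three and a half per culture. A clear, repeated lead is therefore persuasive, and accidentally choosing a close runner-up would cost little. A single strain could offer a narrower range of shapes, but partial synapsis varies considerably between nuclei, and the stated need is for plenty of examples.

I see no convincing reason to change the plan. If one strain clearly leads in all three cultures, it is very likely the best source among these preparations, and I would drop the other four and book the microscope for it alone.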